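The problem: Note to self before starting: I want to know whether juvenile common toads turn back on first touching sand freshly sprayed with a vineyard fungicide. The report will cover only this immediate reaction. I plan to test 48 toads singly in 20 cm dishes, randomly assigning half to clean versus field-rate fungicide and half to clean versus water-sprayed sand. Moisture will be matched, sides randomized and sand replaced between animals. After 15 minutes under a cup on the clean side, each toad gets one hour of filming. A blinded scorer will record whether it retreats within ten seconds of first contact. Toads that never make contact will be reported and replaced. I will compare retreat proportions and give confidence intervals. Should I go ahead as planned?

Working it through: Your result will be a difference between two retreat proportions. For a toad to count, it has to leave the starting spot, reach the sprayed sand, touch it and visibly turn back within ten seconds. The question is whether any of those steps could shift the proportion without a reaction to the fungicide.

A toad might turn at the boundary simply because sprayed sand feels wetter or firmer. You match moisture, though, and the controls meet a sprayed boundary too, so that cannot explain a difference. It might also bolt when the cup lifts, or turn on meeting the wall of a fairly small dish. Both groups share the cup and the wall, so those movements contribute to a background rate that you are measuring. Randomized sides, fresh sand and blind scoring deal with lighting, earlier occupants and generous judgments of what counts as retreat.

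Reaching the sand deserves more thought. If the formulation has an odour, the most sensitive toads might stay away, and replacing them would leave you testing the more tolerant ones. However, your question concerns what happens on touching, an hour gives ample opportunity in a 20 cm dish, and you are already reporting the animals that never make contact. An imbalance between groups would therefore be visible.

Could a toad be affected without turning back? Certainly, since uptake through the skin or irritation could take minutes. That would undermine a claim about safety or lasting avoidance, but you are making neither. Similarly, the spray will have aged during the wait under the cup, but a deposit between 15 and 75 minutes old is still reasonably described as fresh.

That leaves precision. With 24 toads per group, the interval on the difference could extend roughly 25 to 30 percentage points either way. You can detect a strong reaction, and your confidence intervals will show honestly that a weak one remains possible.

I am fairly confident that this design measures the narrow thing you intend to report. Go ahead as planned.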